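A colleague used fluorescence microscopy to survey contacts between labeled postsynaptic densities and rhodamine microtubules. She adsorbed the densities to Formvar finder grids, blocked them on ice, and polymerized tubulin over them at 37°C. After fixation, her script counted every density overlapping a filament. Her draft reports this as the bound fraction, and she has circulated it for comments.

These overlaps may include microtubules stuck to the Formvar, which can stay adhesive at 37°C after cold blocking, whichever microscope is used. She should repeat the assay, adding a 15-minute block at 37°C in 10% goat serum with 1:100 protease inhibitors before tubulin. Warm buffer alone would leave any newly exposed sites open. Since support for this step is largely qualitative, she should compare sample-free grids that are unblocked, cold-blocked, and blocked at both temperatures. The first should confirm polymerization, and the last should be nearly bare before she scores anything.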